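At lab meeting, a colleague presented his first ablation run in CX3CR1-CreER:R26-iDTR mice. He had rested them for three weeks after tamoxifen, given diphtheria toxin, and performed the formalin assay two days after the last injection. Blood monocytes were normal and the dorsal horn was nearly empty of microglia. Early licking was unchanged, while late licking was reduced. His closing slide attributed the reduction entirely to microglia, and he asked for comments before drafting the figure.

Repeat the assay with formalin given on the third day after the last injection. On the second day, macrophages in the dorsal root ganglia are still depleted, because the rest period that protects monocytes does not protect them. Their absence could account for some of the lost licking, although nobody can say how much. One more day should restore their numbers while leaving spinal microglia largely missing.

Neither reassuring observation settles the matter. Blood counts do not describe ganglion residents, and a selective fall in late licking can also follow macrophage depletion.

The figure needs histology from the animals whose behaviour it shows. Include Iba1 densities for dorsal horn and lumbar ganglia and F4/80 densities for paw skin, each as a fraction of control. The first should be low and the other two close to one. Since the recovery schedule is not widely replicated, check it beforehand with tissue taken before toxin and on days 2, 3 and 4.

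The text should acknowledge that ablation extends to brain microglia and that repopulated macrophages may behave differently.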